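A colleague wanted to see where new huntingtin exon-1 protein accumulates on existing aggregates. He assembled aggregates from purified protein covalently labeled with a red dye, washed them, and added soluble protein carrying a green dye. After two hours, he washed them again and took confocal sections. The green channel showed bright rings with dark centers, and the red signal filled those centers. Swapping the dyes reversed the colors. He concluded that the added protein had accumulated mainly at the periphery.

The conclusion is reasonable. Huntingtin rings need extra care when they are produced by immunostaining, because a center left dark by one clone can be labeled by another. Such a ring may reflect where an epitope is available, and it calls for a co-stain against a different epitope before anyone explains it.

Here, both dyes were attached to the protein before it joined the aggregates. Detection involves no antibody, so clone choice and epitope availability cannot account for the pattern. The green signal locates the added protein directly, and the red signal locates the older material. The dye swap also argues against a peculiarity of either fluorophore.

He should proceed with the usual analysis. That means selecting the central section of each aggregate, subtracting background, and plotting both intensities against distance from the center. He can summarize the position of the green peak across independent preparations, remembering that very thin layers will be broadened by the microscope. His statement about peripheral accumulation can stand as written.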